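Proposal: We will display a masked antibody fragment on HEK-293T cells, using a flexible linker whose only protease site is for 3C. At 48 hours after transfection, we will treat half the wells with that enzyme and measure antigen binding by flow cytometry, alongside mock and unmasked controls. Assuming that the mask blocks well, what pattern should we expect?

Review: The design relies on living cells leaving a switch alone until the experimenter throws it. Wherever cells make their own equivalent of the trigger, untreated samples read high and the treatment looks weak.

That can happen with linkers cut broadly by matrix metalloproteinases (MMPs). HEK-293T expresses MMP-2, -11, -15, -16 and -17, and can activate such constructs almost completely. The inhibitor marimastat only reduces this, while a five-gene knockout can abolish it. Findings differ between laboratories, so users of those linkers should check their undigested material.

However, the host must have an enzyme that recognises the linker, and these cells lack 3C. Expect binding near mock without enzyme, rising towards the unmasked control after digestion. I recommend proceeding in ordinary HEK-293T, with the controls as proposed.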